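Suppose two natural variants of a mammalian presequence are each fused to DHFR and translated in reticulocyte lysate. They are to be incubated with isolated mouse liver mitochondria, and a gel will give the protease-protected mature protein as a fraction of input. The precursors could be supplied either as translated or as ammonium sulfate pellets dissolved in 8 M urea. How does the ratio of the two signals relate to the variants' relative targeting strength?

Let E be the fraction imported untreated, and let treatment multiply it by f. The treated ratio is then (E₁/E₂) × (f₁/f₂), which gives the untreated ratio only if both factors match.

They need not match. For reticulocyte-made DHFR fusions in yeast mitochondria, f is below one for Oxa1 and Su9 and above one for Atp5, erasing Oxa1's advantage over Atp5. Your factors in liver mitochondria are unknown unless you import both forms side by side, and normalizing to input doesn't cancel them. Therefore, add both variants untreated and measure E₁/E₂ directly.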